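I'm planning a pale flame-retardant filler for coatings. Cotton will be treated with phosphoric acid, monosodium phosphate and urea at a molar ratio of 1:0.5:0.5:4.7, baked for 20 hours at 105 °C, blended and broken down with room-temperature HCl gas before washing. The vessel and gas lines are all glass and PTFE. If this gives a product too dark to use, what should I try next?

Best answer: People often blame corroded metal for dark products in HCl, but glass and PTFE remove that source.

Notice that your bake feeds directly into the acid treatment, with all its residues aboard. In a chain like that, the step where damage appears may only be revealing something left unfinished earlier. Slow decomposition is easily overlooked, because it continues after a solid looks dry.

At 20 hours your urea is only partly gone. Such undercured material, even if perfectly white, blackens almost as soon as HCl gas reaches it, probably through urea or its breakdown products. Shortening the exposure is therefore unlikely to help, and extra washing won't undo the colour. You could use up several batches adjusting the wrong stage.

Start with fresh cotton and lengthen the bake to roughly two to three days, keeping 105 °C and good ventilation. Plot its weight as a fraction of the starting dry solids, and continue beyond the straight part of the decline until it flattens near one half. Accept a slightly brown surface, but stop there, since excess heating adds colour of its own. Screen a little in the gas, and bake the remainder further if that sample turns black.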